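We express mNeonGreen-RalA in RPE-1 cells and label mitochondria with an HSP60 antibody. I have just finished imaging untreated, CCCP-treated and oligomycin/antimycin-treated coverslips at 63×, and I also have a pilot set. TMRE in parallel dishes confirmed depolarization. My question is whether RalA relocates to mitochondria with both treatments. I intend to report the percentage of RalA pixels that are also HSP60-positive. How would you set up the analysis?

Your two treatments may arrange RalA differently. Oligomycin/antimycin tends to give rings around mitochondria, whereas CCCP gives spots beside them. Shared pixels can therefore stay flat despite real movement, and normalizing to a surrounding shell can make arrival look like departure.

Begin with cross-sectional intensity plots from each group. Keep your percentage if the maxima align everywhere. Otherwise, apply a proximity index to all three groups.

Make binary masks after median and top-hat filtering. Move a window over them, tallying HSP60 pixels as m, RalA pixels as p, and pixels belonging to either as u. Assign min(m/p, p/m) × (m + p)/(2u), or zero when a channel is missing, and average the nonzero values. Equal patches lying side by side earn 0.5 despite sharing nothing.

On the pilot set, try widths of 4, 8, 16 pixels and onward to cell width. Lock in whichever best separates the controls, then compare independent experiment means in the main data.

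Support for the index is narrow, so vary thresholds, count discarded windows and check spot distances against locally randomized positions. An increase means RalA accumulates nearby, without proving membrane insertion.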